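When has a sample really stopped changing? I've been reading about SpyCatcher and SpyTag, protein partners that bond permanently. Even after boiling in detergent, they can apparently keep joining in storage, possibly because one refolds, so a postponed gel overstates coupling. A step that feels final may leave molecules free to react.

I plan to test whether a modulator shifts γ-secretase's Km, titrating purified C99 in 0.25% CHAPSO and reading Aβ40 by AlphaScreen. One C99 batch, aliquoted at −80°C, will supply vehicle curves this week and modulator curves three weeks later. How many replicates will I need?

My substrate also waits after a supposedly final step, and whatever forms meanwhile enters my measurement. Freezing is my boiling: stored C99 probably changes so that the Aβ later cut from it forms aggregates, perhaps with C99, which can bridge beads and inflate weak signals. Km could move either way, and I'd credit the modulator.

Replicates can't remove that bias. The evidence is only qualitative, but frozen C99, especially beyond a week, can stay highly active at saturation while low-substrate points scatter, lag or step. So I'll purify for each run, start immediately, and run both conditions side by side. Synthetic standards miss the artifact, so I'll serially dilute real low-substrate reactions, and estimate replicate numbers only once concentration times dilution factor holds constant.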